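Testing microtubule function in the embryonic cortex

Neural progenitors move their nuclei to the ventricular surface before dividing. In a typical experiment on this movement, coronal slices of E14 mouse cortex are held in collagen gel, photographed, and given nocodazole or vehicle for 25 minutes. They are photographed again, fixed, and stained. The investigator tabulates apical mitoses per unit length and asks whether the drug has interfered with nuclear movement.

A density depends on length as well as cell number. As microtubules disassemble, the wall thins and its apical surface can elongate by 20–30%, which itself removes about a fifth of the density.

Elongation must therefore be measured first, especially as observations differ among laboratories and mounting may affect it. Trace the apical curve between the same landmarks in both photographs. Divide the treated final-to-initial length ratio by that of the controls, and multiply treated density by the result. Only the difference that persists should be considered evidence about migration or mitosis.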